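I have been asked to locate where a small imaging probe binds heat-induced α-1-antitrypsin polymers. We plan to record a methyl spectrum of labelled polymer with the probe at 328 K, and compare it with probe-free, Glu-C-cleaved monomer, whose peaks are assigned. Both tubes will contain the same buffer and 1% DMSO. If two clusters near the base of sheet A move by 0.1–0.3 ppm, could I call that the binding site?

The usual objection to ligand mapping is that the solvent moves peaks, but both tubes will have equal DMSO.

The weakness I see is that my blank is made by a different route from my sample. When a control differs in more than the treatment, everything its preparation did gets counted as a treatment effect. A local alteration is especially deceptive, because it gives the compact patch one hopes to find.

In this case the treatment is the probe, and the extra difference is the length of the strand in sheet A. Glu-C cleaves at P5–P4, four residues short of a complete strand. That alone produces shifts of up to about 0.3 ppm in those very clusters. I would see them with no probe at all, so I could not claim a site, or even binding. We might end up refining the compound for a pocket it never visits.

A cleaved monomer used to represent polymer should be cut at P1–P1′ with chymotrypsin, even at the cost of losing much of it as covalent complex. I will use one mole of enzyme per 1.5 of antitrypsin, leave it overnight at 37 °C, quench with inhibitors and isolate the free cleaved form by anion exchange. I will transfer the Glu-C assignments to this product and to probe-free polymer, which should nearly coincide. Only peaks that then move on adding probe to the polymer will go on my binding map.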